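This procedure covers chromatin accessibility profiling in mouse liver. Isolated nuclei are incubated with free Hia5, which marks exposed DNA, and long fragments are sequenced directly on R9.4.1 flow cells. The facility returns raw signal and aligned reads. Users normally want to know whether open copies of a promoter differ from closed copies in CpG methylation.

Open promoters carry dense 6mA, which alters the current at neighbouring CpGs.

1. Call CpGs with Nanopolish or nanoHiMe, whose hidden Markov models tolerate this. Megalodon's all-context model becomes unreliable here and could distort the comparison.
2. Keep only log-likelihood ratios ≥ 1.5 (methylated) or ≤ −1.5 (unmethylated), because intermediate scores are ambiguous.
3. Detect 6mA separately with nanoHiMe in approximately 50-bp windows, since smaller ones sacrifice accuracy.
4. Link calls by read and position to compare copies.
5. Check accessible promoters against bisulfite data, because validation for this use is thin.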